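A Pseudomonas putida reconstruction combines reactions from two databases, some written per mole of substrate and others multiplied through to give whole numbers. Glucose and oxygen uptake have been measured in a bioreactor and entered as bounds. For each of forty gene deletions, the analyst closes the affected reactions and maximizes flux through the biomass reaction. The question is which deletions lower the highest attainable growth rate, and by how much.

Go ahead with ordinary flux balance analysis, leaving the coefficients as written. The justification follows from how flux values arise.

A cell makes metabolite m through reaction i at some physical rate, which the model records as the product Sₘᵢvᵢ. Writing that reaction with coefficients θᵢSₘᵢ, for positive θᵢ, therefore turns its flux into vᵢ/θᵢ.

A distance from wild-type fluxes w then becomes Σ|vᵢ − wᵢ|/θᵢ. Each term has acquired an arbitrary weight, so the optimum can move. Such an analysis should instead compare metabolite turnovers, Σᵢ max(Sₘᵢ, 0)vᵢ over nonnegative one-way fluxes, because (θᵢSₘᵢ)(vᵢ/θᵢ) = Sₘᵢvᵢ.

Here, however, the objective is the biomass flux alone, so there are no competing terms to reweight. Provided bounds match each reaction's notation, every steady state in one version corresponds to a steady state in the other with identical growth. The maxima must be equal.

Thus, maximize biomass subject to Sv = 0, the bounds and each deletion, and divide by the wild-type maximum. That ratio gives the fraction of growth capacity remaining.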